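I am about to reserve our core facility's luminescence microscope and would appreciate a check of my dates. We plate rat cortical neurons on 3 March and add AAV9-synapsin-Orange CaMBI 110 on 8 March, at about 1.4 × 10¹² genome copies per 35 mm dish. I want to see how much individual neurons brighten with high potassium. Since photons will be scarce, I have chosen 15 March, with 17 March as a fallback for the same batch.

Reserve 12 March, four days after transduction. At your dose, Orange CaMBI 110 may be heavily aggregated even by the 13th. Neurons with these puncta remain fluorescent but lose most of their bioluminescence and their response, so a week's wait could leave little to measure.

1. Make the fallback a separate batch, plated on the 5th, transduced on the 10th and imaged on the 14th.
2. From the 11th, check fluorescence daily under high magnification and log the punctate fraction. Day 4 is a guide based on sparse evidence, and your log should decide.
3. Proceed when labeling is diffuse and a sister dish's luminescence climbs with 30 mM final potassium.
4. If light is weak, postpone by a day only for faint, diffuse cells. For punctate cultures, start afresh with earlier imaging or less virus.
5. Use 100 µM furimazine, a high-aperture 40× lens, unfiltered emission, 2×2 binning and 2-second frames.
6. Reject punctate cells before seeing their responses, and state the fraction rejected. For the rest, divide background-subtracted luminescence by a fitted, decaying baseline and subtract one.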